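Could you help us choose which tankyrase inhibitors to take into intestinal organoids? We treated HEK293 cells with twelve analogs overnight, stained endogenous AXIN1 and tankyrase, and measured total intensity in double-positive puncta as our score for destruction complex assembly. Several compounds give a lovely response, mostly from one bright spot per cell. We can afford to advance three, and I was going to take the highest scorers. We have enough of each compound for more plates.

Hold the shortlist until you know what brightened. HEK293 cells express adenoviral E1B-55k, which concentrates endogenous AXIN1, APC, DVL2 and tankyrase in typically one perinuclear aggregate measuring 1–4 µm. Tankyrase inhibition brightens both your markers there, so your score may rank accumulation in that aggregate. Whether it degrades β-catenin is unknown. Findings vary across labs, and a spot's position is not proof, so test your own cells.

1. Repeat the plate with an E1B-55k co-stain, setting its threshold on cells lacking the protein.
2. Build a 3D mask, fill enclosed holes, and assign overlapping puncta to their own category. Exclude them before thresholding dimmer foci. Inspect the masks, as this rule is not benchmarked.
3. Rescore at least 100 cells per condition for aggregates, other foci and diffuse signal.
4. Retest with two independent E1B-55k siRNAs and a control, verifying depletion by immunoblot at about 72 hours. Mask residual rods, and include the knockdown in any WNT reporter assay.
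5. Advance compounds whose effects hold in an unrelated, WNT-competent line without E1B-55k, since masking leaves the proteins sequestered.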